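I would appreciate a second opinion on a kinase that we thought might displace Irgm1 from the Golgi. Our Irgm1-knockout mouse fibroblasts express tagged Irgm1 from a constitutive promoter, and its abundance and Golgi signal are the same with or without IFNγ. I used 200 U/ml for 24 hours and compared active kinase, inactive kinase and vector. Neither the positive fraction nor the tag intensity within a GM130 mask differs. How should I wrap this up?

When a cytokine sets how much protein is available for recruitment, a high dose can supply more than a regulator can act on. That is why a negative result for an induced GTPase normally calls for repeating the comparison near the induction threshold. In your cells, however, Irgm1 abundance and recruitment are independent of IFNγ. Lowering the dose would leave the kinase facing the same amount of target, so a titration is unnecessary. You have also measured intensity, which would reveal partial losses that counting misses.

Go ahead with the ordinary analysis. Confirm that the images share an unsaturated exposure, subtract background, and average the Golgi intensities within each independent experiment. Calculate 1 − (active kinase mean / vector mean), do the same for the inactive kinase, and give confidence intervals across experiments. Show the intensity distributions beside the positive fractions.

If the intervals are narrow and include zero, state that the kinase did not detectably reduce Golgi recruitment of tagged Irgm1 in this line, and give the largest reduction compatible with your data.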